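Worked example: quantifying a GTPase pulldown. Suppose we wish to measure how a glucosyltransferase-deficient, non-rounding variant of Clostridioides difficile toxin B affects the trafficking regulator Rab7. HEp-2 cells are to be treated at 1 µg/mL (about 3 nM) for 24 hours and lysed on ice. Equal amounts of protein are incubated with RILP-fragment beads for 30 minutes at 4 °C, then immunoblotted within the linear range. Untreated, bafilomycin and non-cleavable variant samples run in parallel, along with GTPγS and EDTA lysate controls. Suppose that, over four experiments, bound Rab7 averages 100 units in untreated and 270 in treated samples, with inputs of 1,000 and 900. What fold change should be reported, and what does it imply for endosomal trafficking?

RILP captures GTP-bound Rab7, so the relevant quantity is bound signal relative to input. This is 100/1,000 = 0.10 for untreated cells and 270/900 = 0.30 for treated cells. These are relative indices unless the fractions loaded and the capture efficiency are known.

The groups could differ in viability as well as trafficking. Nanomolar toxin B can cause necrosis independently of glucosylation, and similar inputs do not exclude this, because protein loading was equalised. However, cells that rupture lose GTP and tend to be washed away, which would not favour extra active Rab7. If a fifth of the harvested cells were dying and the rest unchanged, that fifth would need roughly elevenfold activation to triple the average. Widespread injury would therefore be needed, which fits poorly with cells that remain spread at 24 hours. The non-cleavable variant is also informative, since this necrosis does not require autoprocessing, and a baseline result with it would argue further against that explanation.

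The ratio also assumes that capture efficiency and GTP loss after lysis cancel between samples. Cold handling, a short incubation and equal protein make a threefold difference from these sources unlikely. The GTPγS and EDTA controls test nucleotide dependence and spare bead capacity, and any saturation or shared background would tend to understate the increase.

The result to report is a 3.0-fold increase in RILP-bound Rab7 relative to total Rab7, or 2.7-fold before input correction. It indicates a larger GTP-bound pool and altered late endosomal regulation without a need for glucosyltransferase activity. It does not establish faster trafficking, because active Rab7 also accumulates when late endosomes stall or Rab7 inactivation is impaired. A similar response to bafilomycin would be consistent with such a stall, and a cargo degradation assay would establish the direction of the change in flux.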